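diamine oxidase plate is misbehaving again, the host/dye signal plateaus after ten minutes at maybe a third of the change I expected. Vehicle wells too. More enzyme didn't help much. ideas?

My best bet is that the reaction has finished and your signal window is smaller than expected. If the enzyme were simply dying, adding more should have moved the plateau substantially. Since vehicle wells do it too, leave the test compounds out while troubleshooting.

These are the causes I'd consider, in order:

1. Something is compressing the window. Salts or stabilisers in the enzyme stock can compete for the host, protein can bind dye, and products may retain some host affinity. Desalt the enzyme, minimise salt and amine buffers, and titrate substrate in the complete mixture using inactivated enzyme. Start at a concentration giving about 70 to 80% displacement. If you use cucurbit[6]uril/DSMI with a DMSO vehicle, the solvent also competes for the host, even below 0.1%. Compare the window with and without vehicle, and if it shrinks, use aqueous or more concentrated stocks. Other host/dye pairs need their own check.

2. You're missing the start. A reaction that ends in ten minutes can be well advanced by the first read, especially with extra enzyme. Use five to ten times less, and start a few wells immediately before reading.

3. Turnover is stalling. Peroxide can inactivate diamine oxidase, so try catalase at about 100 U/mL, with its own blank. Oxygen can also become limiting if substrate is in the high micromolar range or above, in which case use less and leave the plate unsealed.

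One small plate should separate these. Run the normal reaction alongside a no-enzyme well and a well containing enzyme but no substrate, which represents ideal full conversion. If the plateau matches the substrate-free well, you've reached the available endpoint, and a first read already far from the no-enzyme value suggests a missed start.

If it falls short, add a second dose of substrate at the plateau. A jump followed by recovery to about the same level means the enzyme is still working, pointing to product interference. No recovery suggests stalling, particularly if catalase prevents it in a fresh reaction.

Even a small window is usable if initial rates are reproducible and proportional to enzyme. Otherwise, switch to Amplex Red with peroxidase, leaving out catalase.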